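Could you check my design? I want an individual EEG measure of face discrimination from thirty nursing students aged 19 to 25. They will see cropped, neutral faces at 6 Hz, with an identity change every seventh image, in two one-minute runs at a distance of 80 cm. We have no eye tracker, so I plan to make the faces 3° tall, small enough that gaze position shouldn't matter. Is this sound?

A quick reading of those results could make ordinary students look impaired. Shrinking faces to 3° weakens the identity response, and with two minutes of data most young adults reach significance at certain fixation positions only. You would get no warning from the base response, which nearly always remains significant.

Detection stops improving much at about 6.7°, so aim for 6.7–12°. At your viewing distance, draw the faces about 9.4–16.8 cm tall. Since you have one condition, place the cross just below the nasion, and run that version.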